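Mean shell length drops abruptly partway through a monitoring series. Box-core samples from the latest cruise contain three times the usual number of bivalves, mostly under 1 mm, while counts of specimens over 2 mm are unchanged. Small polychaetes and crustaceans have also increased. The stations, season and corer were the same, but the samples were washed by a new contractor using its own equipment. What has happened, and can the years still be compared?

The new contractor has almost certainly used a finer sieve, perhaps 0.3 or 0.5 mm instead of 1 mm, and retained small animals that used to wash through. That explains why several unrelated groups increased while the larger bivalves stayed the same. Gentler washing could add to the effect by sparing fragile specimens. A real recruitment pulse is possible, but less likely given the timing.

Ask both contractors for their mesh apertures, washing methods and whether they sieved before or after fixation, since live worms slip through more readily. Measure the mesh if the records are vague.

The years can probably still be compared. Recombine each new sample's picked animals and residue, wash it over the original mesh, then recount and remeasure what is retained. Keep the fine fraction separately. If numbers and mean length return to their usual range, you have your explanation. If the excess persists, look at washing technique and recruitment.

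If re-sieving is impossible, restrict every year to shells comfortably larger than the old mesh's diagonal, with 2 mm a sensible cutoff for a 1 mm sieve. Retention depends on shell height and width, so a length cutoff equal to the aperture won't do. Flag the change in the dataset, and specify the mesh and washing method in the next contract.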